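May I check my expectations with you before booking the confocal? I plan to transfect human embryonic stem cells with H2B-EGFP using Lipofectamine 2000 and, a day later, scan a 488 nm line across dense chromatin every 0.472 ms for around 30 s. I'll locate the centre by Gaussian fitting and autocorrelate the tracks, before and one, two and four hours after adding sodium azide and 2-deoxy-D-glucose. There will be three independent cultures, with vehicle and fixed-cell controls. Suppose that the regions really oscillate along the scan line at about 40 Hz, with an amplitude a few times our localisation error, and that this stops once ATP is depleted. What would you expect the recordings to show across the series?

Let's see, 40 Hz means a 25 ms period, so you get about 53 lines per cycle and 1,200 cycles per recording. With an amplitude a few times your localisation error, that should be easy to detect, particularly as independent fitting noise contributes only at zero lag.

Could H2B-EGFP leaving the chromatin shift the fitted centre? A sizeable fraction would have to redistribute unevenly within milliseconds. Most incorporated H2B stays bound for hours, and even the faster fraction takes minutes to exchange. Free protein adds a diffuse background, and random exchange has no rhythm, so neither would imitate or hide a 40 Hz movement.

Before treatment, then, I'd expect a clear autocorrelation trough near 12.5 ms and peaks near 25, 50 and 75 ms, with vehicle cultures keeping that pattern throughout. Fixed cells should show essentially just noise. Azide plus deoxyglucose usually depletes ATP within tens of minutes, so the peaks should be greatly weakened or gone at one hour and absent at two and four hours, leaving only nonperiodic jiggling.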